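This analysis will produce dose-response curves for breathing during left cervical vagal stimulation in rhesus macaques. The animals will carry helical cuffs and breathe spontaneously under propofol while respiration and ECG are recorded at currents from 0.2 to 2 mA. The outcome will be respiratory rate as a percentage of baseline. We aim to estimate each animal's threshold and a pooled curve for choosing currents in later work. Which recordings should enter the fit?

Eligibility will rest first on the surgical record. The left sympathetic trunk usually accompanies the vagus in this species and occasionally merges with it, so fitting every recording could mix vagal curves with curves from two nerves. Slowed breathing with a stable heart rate does not rule this out.

Before cuffing, the surgeon will trace the trunk along about 3 cm of freed vagus, suspecting fusion wherever it disappears. The nerves will be separated, with the shared sheath delicately opened only if they are fused, and the trunk documented outside all coils.

Trains will last 30 seconds (biphasic, 30 Hz, 100 µs per phase), with rests of at least 30 seconds. Because slowing starts after about 15 seconds, whole-train averages would understate it, so we will examine the time course. We expect roughly halved rates above about 1 mA and minimal cardiac change.

Limited evidence suggests that enclosed sympathetic tissue can raise heart rate. Any rise will prompt inspection, reseating and retesting before closure. Curves will be fitted to recordings from the final, visually verified placement.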